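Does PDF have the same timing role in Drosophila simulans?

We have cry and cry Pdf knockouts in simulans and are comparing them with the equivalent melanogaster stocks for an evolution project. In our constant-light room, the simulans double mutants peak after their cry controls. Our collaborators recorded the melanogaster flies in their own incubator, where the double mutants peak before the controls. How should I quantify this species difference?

Check first that it survives matched lighting. In melanogaster alone, cry Pdf flies can switch from hours late in dim light to hours early in bright light, with cry controls almost unchanged. Two differently lit rooms could produce your whole contrast. That dependence is not established for simulans, so test it directly.

Put all four stocks in one facility at about 30, 300 and 1,000 lux at tube level, using around 30 flies per stock per level. Match lamps, temperature and entrainment. Use each fly's day-two cosine peak, because double-mutant rhythms may last only four or five cycles, and continue to day nine to report rhythmicity and period.

Within each species and level, calculate ((mutant circular mean − control circular mean + 12) mod 24) − 12. Plot this against intensity and bootstrap flies to compare the curves, filling in extra levels where jumps approach twelve hours. Repeat the series before trusting a gap of two or three hours. Reproducibly different curves would be worth pursuing, although stocks within a species also differ.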